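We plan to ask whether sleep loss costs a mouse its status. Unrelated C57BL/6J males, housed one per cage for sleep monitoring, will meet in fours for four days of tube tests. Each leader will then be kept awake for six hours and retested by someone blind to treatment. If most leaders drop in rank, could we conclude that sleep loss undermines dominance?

Biased scoring is the common objection, and your blinded tester answers it.

My concern is a baseline produced entirely by the measuring procedure. When individuals know each other only through momentary contests, there may be no settled order, probably because nothing territorial has been decided. Whoever happens to lead is then liable to fall unaided. Singly housed strangers can reshuffle throughout a week of tube tests, so your result could appear even if sleep were irrelevant. Other groups' findings are mixed, which makes your own untreated reversal rate essential.

Begin with a resident-intruder round robin: twelve encounters per four, lasting 30 to 60 minutes, each male hosting every other. Expect rank to follow relative defensiveness, with the more defensive males lower, rather than attacks or weight. Then give at least seven days of tube tournaments, require four unchanged round robins before treatment, and compare deprived leaders with rested leaders retested at the same hour.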